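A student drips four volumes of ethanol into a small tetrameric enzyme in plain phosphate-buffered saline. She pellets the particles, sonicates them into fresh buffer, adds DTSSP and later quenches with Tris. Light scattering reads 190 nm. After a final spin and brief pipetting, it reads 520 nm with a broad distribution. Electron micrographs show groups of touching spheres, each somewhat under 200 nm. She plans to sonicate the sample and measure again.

Question 1. When would crosslinker timing explain oversized particles?

Answer. DTSSP present while ethanol assembles the protein can increase diameter as its dose rises, probably by bridging clusters. The remedy is to crosslink after collection and redispersal.

Question 2. Does that apply here?

Answer. No. Her particles formed in plain buffer and ethanol, met DTSSP only afterward, and were still small after quenching.

Question 3. Is her plan sound?

Answer. Yes. The micrographs and the jump after spinning indicate a poorly dispersed pellet. She should sonicate on ice and remeasure in the same buffer.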